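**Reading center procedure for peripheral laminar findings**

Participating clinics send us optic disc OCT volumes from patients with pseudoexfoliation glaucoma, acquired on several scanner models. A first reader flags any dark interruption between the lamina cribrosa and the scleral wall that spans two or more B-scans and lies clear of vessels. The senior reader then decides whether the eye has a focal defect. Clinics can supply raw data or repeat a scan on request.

1. Require a polarization-independent view before confirming any marginal gap. Birefringent sclera can darken intact tissue over successive conventional scans without a vessel, so the first reader's criteria cannot rule it out.
2. Request a dense volume from a polarization-diversity instrument with equal reference powers. You need both complex channels to build image A, |E1 + E2|², and image B, |E1|² + |E2|².
3. Identify the flagged interruption in A, which behaves like conventional OCT. Otherwise, a slice mismatch could look like a disappearance.
4. Open the identical slice in B, which is insensitive to polarization. Reject the finding if tissue appears, and accept it if the gap remains and shadowing is excluded. Cross-check the en face pair.
5. When a clinic cannot provide these data, record its device and write, "Peripheral gap suggests a focal defect; birefringence artifact cannot be excluded." Stability across beam angles is no substitute, because that check is unvalidated.
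6. Keep unresolved gaps apart from central holes, so the statistician can test whether reclassifying some alters the findings.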